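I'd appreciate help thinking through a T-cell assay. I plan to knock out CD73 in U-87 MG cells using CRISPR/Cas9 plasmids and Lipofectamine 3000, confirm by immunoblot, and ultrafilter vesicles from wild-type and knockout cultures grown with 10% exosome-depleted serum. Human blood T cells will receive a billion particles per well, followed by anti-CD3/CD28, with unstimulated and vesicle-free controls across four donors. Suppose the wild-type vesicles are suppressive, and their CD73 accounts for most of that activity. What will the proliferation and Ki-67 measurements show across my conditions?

Let's walk through what touches these vesicles. Lipofectamine and plasmid can stress the producer cells and contribute particles, but they are washed and diluted away as the knockout is expanded. The immunoblot then tells us whether CD73 is substantially gone. Could its loss change vesicle output? It could, but we add a billion particles from either source, so yield is normalized. To fake a rescue, the knockout preparation would need to be mostly non-vesicle particles while the wild-type was not, and we have no particular reason to expect such a large shift.

Next come the serum and filter. Depleted serum still contains lipoproteins and proteins that ultrafiltration retains, while the membrane adsorbs some vesicles. Both preparations get the same treatment, so this mainly blurs the absolute dose. Filtration removes free adenosine and AMP but should leave the GPI-anchored enzyme active. Unconditioned medium processed alongside would show us the background.

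In the well, CD73 needs AMP, and serum adenosine deaminase can remove its product. However, activated and dying cells release nucleotides, and CD39 and other ectoenzymes supply AMP. Since we are supposing CD73-dependent suppression, that supply is sufficient. Anti-CD3/CD28 could blunt the effect if stimulation is very strong, but acts equally on both arms. Nothing here selectively disables wild-type vesicles or makes knockout vesicles suppressive.

We should therefore see almost no division and little Ki-67 in unstimulated cells, and strong proliferation with high Ki-67 in stimulated, vesicle-free cells. Wild-type vesicles should lower both readouts. Knockout vesicles should restore both most of the way toward the stimulated control, with a small remaining deficit from other cargo. The size of the effect will vary among the four donors, but we expect that ordering within each.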